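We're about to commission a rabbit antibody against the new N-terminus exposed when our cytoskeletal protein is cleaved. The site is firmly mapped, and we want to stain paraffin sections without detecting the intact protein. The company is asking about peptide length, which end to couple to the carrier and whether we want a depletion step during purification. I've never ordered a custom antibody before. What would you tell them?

Ask for a short peptide with a free N-terminus, coupled through its C-terminus, and say yes to depletion. I would specify the following:

1. Use the first seven or eight residues after the cut, at 90% purity or better. Longer peptides invite antibodies that also recognise intact protein.

2. Leave the N-terminal amine unmodified, since it is central to the epitope. State explicitly that it must not be acetylated.

3. Add a C-terminal cysteine for maleimide coupling to KLH. If your peptide already contains cysteine, ask about click coupling.

4. Immunise at least two rabbits, preferably three or four, because responses vary. Keep preimmune sera and screen each animal separately.

5. Affinity purify on the immunising peptide, then deplete against a peptide spanning the uncut site, with about eight residues on each side.

6. Request ELISAs against both peptides, plus spare peptides, remaining serum and the columns, so you can repeat the depletion.

Before the final bleed, blot lysates with and without cleavage to choose the best rabbit. Then validate the purified antibody on formalin-fixed, paraffin-embedded pellets of those cells, ideally including a knockout or uncleavable mutant, because success on blots does not guarantee staining. Compare pH 6 and pH 9 retrieval, starting around 1 µg/mL antibody. The immunising peptide should block staining, while the spanning peptide should not.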